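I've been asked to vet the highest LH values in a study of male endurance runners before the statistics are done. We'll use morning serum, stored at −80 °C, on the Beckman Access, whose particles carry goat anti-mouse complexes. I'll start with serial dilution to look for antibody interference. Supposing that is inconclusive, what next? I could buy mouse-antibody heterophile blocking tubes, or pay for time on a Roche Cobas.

The tubes sound easier, but I'd be putting in something that the assay's own reagents are designed to recognise. A before-and-after comparison only tells me about the sample if the treatment leaves the measurement alone.

My blocker is mouse antibody, and my particles bind mouse antibody. I'd have guessed at competition and a lower signal, but the known error on this assay goes upward, probably from that interaction, though it's unproven. I could end up deciding that a runner's LH had been masked, and replace a good value with an inflated one.

So I must expect the tubes to leave most Beckman LH values nearly alone and multiply a sizeable minority by 2 to 40, without a matching change on Roche. No correction factor can undo something so uneven.

I'll buy the Cobas time and send untreated aliquots, along with ordinary sera to establish the usual platform difference. Beckman may run about 20% lower. Pairs that disagree well beyond our usual difference get investigated further, and no post-blocking rise goes into the dataset as corrected LH.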